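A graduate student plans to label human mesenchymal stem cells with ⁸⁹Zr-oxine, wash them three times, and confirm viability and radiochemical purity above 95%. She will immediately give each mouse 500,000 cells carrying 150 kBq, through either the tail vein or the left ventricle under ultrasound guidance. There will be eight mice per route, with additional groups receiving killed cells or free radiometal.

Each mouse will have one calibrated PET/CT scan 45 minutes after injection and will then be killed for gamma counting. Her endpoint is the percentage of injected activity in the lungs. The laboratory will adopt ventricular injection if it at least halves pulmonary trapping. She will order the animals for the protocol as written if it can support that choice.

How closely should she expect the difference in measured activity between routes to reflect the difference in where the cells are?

PET and gamma counting detect zirconium wherever it happens to be, so the issue is how much can part company with the cells in 45 minutes. Oxine carries the metal across the membrane, after which it binds to intracellular components. Three washes and the purity check should leave little unbound activity in the syringe, and immediate injection leaves little time for more to leak out.

Some label will still escape in the mouse. Over days this can seriously mislead, because dying cells release zirconium that accumulates in bone, and macrophages carry labeled debris into the liver and spleen. Within 45 minutes, and starting from viable cells, these processes should have moved only a modest share. Physical decay is negligible with a half-life of about 78 hours.

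Could that escaped share imitate lung trapping? Soluble zirconium should mostly circulate on plasma proteins or head toward bone, so the lungs would see it mainly through their blood content. Suppose, for illustration, that 10% of the dose were circulating and the lungs held a tenth of the blood. This would add just one percentage point. If the true cell fractions were 70% and 20%, losing a tenth of the label and adding that point would give 64% and 19%, leaving the decision unchanged. The free radiometal group tests this expectation, and the killed cells show how dead material distributes.

Now consider the cells themselves. From the tail vein, these large cells meet the pulmonary capillaries first, and many should lodge there. From the left ventricle they meet systemic capillaries first, and those that pass through can return to the lungs. That activity represents real trapping and belongs in the endpoint. A misplaced needle could deliver cells to the right ventricle or chest cavity, but ultrasound guidance makes this less likely, and the scan should reveal a gross miss. Counting excised lungs also removes spillover from the neighboring heart.

She can be fairly confident that the difference in activity will closely track the difference in cell location at 45 minutes, though it will not establish later survival or engraftment. Eight mice per route should resolve a reduction comfortably beyond half, while a result right at the threshold would remain uncertain. The protocol can support her choice, and she should order the animals as planned.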